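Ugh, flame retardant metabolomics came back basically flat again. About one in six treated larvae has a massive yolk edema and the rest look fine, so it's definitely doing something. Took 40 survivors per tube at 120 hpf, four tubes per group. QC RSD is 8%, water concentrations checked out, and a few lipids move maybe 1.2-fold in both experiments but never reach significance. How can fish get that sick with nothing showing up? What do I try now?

My best bet is that pooling is diluting the sick fish. Each tube holds about seven affected larvae and 33 normal-looking ones, so a twofold change confined to the sick ones becomes just 1.17-fold overall. That is very close to your lipid shifts, and four replicates will rarely detect it after multiple-testing correction. Your QC and water results give little reason to blame the instrument or dosing.

I'd repeat the exposure with one larva per tube, pooling only for QC. At 120 hpf, one larva can give as many usable features as a pool on a sensitive LC-MS. This varies between labs, so first extract one, two and ten larvae, each in 500 µL of 80% isopropanol, and compare filtered feature counts and your candidate lipids.

Expose about 100 embryos in individual wells and score them before freezing. Collect 8 to 12 each of edematous, normal-looking treated and same-clutch vehicle control larvae. If singles give too little signal, use six sorted pools of ten per group from independent dishes, which takes roughly 400 to 450 treated embryos. Harvest at the same time of day, and normalize to protein or DNA, because edema inflates wet weight.

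Comparing the three groups also helps separate the possibilities:

- If dilution is the problem, those lipids should move around twofold in the edematous larvae and barely at all in their normal-looking siblings.
- If both treated groups shift about 1.2-fold, you probably have a small general exposure effect. Test a predefined lipid panel with around ten to twelve pools, refining that number from your observed variance.
- If even the edematous larvae look flat, your method may miss the relevant chemistry, or yolk lipids may mask changes in the body. Try dedicated lipidomics with an MTBE extraction in both polarities, then deyolked larvae.
- If many died before harvest, you also lost the strongest responders. Sample at 72 or 96 hpf, ahead of the deaths.

Before using more fish, analyze both existing experiments together with experiment as a blocking factor. The repeated lipid shifts are encouraging, though they need confirming in the new run.

Changes in swollen fish may be consequences of edema, so add a collection before swelling appears if you want mechanism. Embryos younger than 96 hpf may still need pooling. If sorting is impractical, pilot a slightly higher concentration that affects about half the larvae with little mortality.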